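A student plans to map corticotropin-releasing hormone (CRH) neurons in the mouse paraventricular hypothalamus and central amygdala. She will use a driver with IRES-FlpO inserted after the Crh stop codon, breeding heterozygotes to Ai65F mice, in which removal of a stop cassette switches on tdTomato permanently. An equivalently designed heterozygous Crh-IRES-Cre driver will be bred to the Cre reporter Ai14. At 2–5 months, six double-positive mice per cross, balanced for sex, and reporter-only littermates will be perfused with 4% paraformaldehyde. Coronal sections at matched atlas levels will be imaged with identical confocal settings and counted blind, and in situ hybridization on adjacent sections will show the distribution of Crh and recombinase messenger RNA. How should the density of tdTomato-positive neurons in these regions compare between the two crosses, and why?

Both drivers follow the same promoter, so I am tempted to expect equal labelling. First I want to ask what each component does to these neurons and their signal. Paraformaldehyde dims tdTomato somewhat, but does so in both crosses. Both reporters use a strong CAG promoter at Rosa26, so recombined cells should be bright in either, and shared confocal settings are reasonable. Perfusion stress can induce Crh, but far too late to produce new tdTomato. None of this should create much difference in counts.

The IRES does more than link two coding sequences, however. It usually gives less translation of the downstream protein, and here it is supplied by only one allele. Cre tolerates this well because little is needed to excise a stop cassette. FlpO has improved codon usage and thermostability, but remains less efficient than Cre on chromosomal targets in mammalian cells. Equal message therefore need not give equal recombination.

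Would months of exposure close the gap? It would if even the slower enzyme recombined nearly every cell within weeks, which may hold for the strongest expressers. But Crh expression varies widely between neurons and over time. Weak or brief expression can be enough for Cre while leaving FlpO ineffective, and recombination needs several enzyme molecules assembled together, so its rate can fall steeply at low concentration. I think this affects enough cells to matter. Cre will also capture more cells that expressed Crh only during development.

I therefore expect a lower density of tdTomato neurons in the FlpO/Ai65F cross, in broadly the correct anatomical locations, with the smallest shortfall where Crh expression is strongest and possibly some catching up with age. The size of the gap needs measuring. Similar recombinase messenger RNA patterns would not establish equal excision, so she should match ages closely and detect Crh and tdTomato in the same sections. For a fuller map, I would use Cre/Ai14, or test whether two FlpO alleles improve coverage.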